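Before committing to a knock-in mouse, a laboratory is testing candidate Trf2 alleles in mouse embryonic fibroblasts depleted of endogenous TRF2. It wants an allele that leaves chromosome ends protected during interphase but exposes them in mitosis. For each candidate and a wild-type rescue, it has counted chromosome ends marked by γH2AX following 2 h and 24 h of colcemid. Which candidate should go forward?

Consider how one cell acquires its foci. It enters mitosis with B damaged ends, waits through a lag L, and then gains foci at a rate r. As a simple model, its count after time t in mitosis is:

F = B + r × max(0, t − L)

With the usual lag of around four hours, a 2 h treatment yields B. But L depends on TRF2, and apparently even one substitution can bring it below two hours. A high early count can therefore reflect either larger B or smaller L. Rejecting all such candidates could discard exactly the allele wanted.

Only larger B predicts damage before mitosis. Therefore, score untreated interphase nuclei for every candidate, confirming that depletion produces foci and wild-type protein suppresses them. Compute candidate minus wild-type rescue per replicate, keeping nuclei and each arrest separate.

Choose among alleles with no nuclear excess. Those elevated at 2 h indicate accelerated mitotic deprotection, while those elevated only at 24 h still need extended arrest.

Evidence for a shortened lag comes from ectopic TRF2 in fixed human fibroblasts, and allele effects do not always transfer between species, so classify candidates in the mouse cells themselves.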